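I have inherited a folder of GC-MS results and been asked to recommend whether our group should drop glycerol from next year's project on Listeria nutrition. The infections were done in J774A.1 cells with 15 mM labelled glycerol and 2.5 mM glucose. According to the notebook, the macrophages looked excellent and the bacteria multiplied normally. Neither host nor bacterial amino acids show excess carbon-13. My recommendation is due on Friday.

The blank host fraction bothers me. Glycerol has to cross the macrophage, and I have no sign that it did. That small glucose supplement can keep these cells healthy while wiping out labelling in both partners, so I cannot recommend dropping glycerol yet.

I will grow new cells with glucose and wash it away at wild-type infection. From then on, they get only glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Stopping at around six hours should spare them serious harm. Evidence for the interference is slim, so I will keep a glucose-fed arm, which also gives me reference viability and bacterial counts.

After measuring the fractions separately and correcting for natural abundance, I need 100 × Σ(i × fᵢ)/n, with fᵢ the fraction carrying i labelled carbons out of n. If bacterial excess clearly beats the host's, especially in aspartate, glycerol stays in the project. That still won't tell me its contribution under normal feeding. On Friday I will ask to defer the decision until this repeat is finished.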